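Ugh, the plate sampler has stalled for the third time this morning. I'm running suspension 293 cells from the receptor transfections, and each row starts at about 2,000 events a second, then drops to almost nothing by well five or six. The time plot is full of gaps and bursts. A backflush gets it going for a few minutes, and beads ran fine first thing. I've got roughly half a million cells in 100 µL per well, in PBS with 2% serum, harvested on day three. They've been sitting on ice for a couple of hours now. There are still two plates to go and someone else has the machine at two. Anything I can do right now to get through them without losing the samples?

This sounds like cell clumps, helped along by DNA from dead cells and settling in the wells. Stop the run and keep the plates on ice, since filtering and diluting should rescue them.

1. Start cleaning now. Run 10% bleach or the approved cleaner through the sampler for five minutes, then water for five.
2. Meanwhile, add 100 µL of cold PBS with 2% serum and 4 mM EDTA to each well, and pipette ten times with a multichannel. If the samples are stringy, or your binding needs calcium, skip EDTA and use DNase I at 50 to 100 µg/mL with 5 mM magnesium chloride for ten minutes at room temperature.
3. Pass them through a 40 µm filter plate at about 100 g for a minute, or use strainer-cap tubes.
4. Turn on mixing and rinses between wells, resuspend each row just before it runs, and stop at 10,000 live singlets if that gives enough positives.

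Try one row first. If it still stalls, run beads. Erratic beads mean a remaining blockage or air, so check the sheath and prime, or switch to manual tubes.

If you won't finish by two, wash the remainder, fix in 1 to 2% formaldehyde for 15 minutes, wash again and refrigerate in the dark until tomorrow, with matching controls. Wells with gappy time plots are worth rerunning.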